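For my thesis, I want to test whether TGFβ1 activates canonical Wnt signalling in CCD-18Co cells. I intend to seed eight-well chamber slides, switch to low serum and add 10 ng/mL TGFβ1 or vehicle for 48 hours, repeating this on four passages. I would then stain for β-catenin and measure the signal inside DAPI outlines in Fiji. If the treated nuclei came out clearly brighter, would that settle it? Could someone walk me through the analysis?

It wouldn't. This treatment raises β-catenin in the cytoplasm as well as the nucleus of CCD-18Co cells without activating canonical Wnt transcription. You need to know whether the protein shifts toward the nucleus and, above all, whether transcription responds. The outcome differs from lab to lab, so set things up to check yours.

1. Run vehicle, TGFβ1 and 5 µM CHIR-99021 in identical serum. CHIR-99021 is your positive control for transcription. Collect slides and matching RNA wells at 48 hours, and at about 6 hours to catch a transient response.

2. Include APC knockdown and non-targeting siRNA wells at 48 hours as the imaging control.

3. Stain for β-catenin with DAPI and a whole-cell stain, and leave the primary antibody out of some wells. Image everything at the same settings.

4. In Fiji, outline nuclei and cells. The cell minus its nucleus is the cytoplasm. Take each compartment's background from the secondary-only wells.

5. For each cell, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). A proportional rise in both compartments cancels. Expect TGFβ and APC knockdown both to brighten nuclei, but the knockdown to raise this ratio and TGFβ to lower it slightly.

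6. Summarise each condition per passage and compare it with that passage's control. Plot the ratio beside both intensities.

7. Measure AXIN2 mRNA. Don't substitute LEF1, TCF7 or an antibody to "active" β-catenin, because all three rise with TGFβ here without activation.

Read the controls first. If CHIR-99021 doesn't raise AXIN2, or APC knockdown doesn't raise the ratio, troubleshoot before believing a negative. If TGFβ raises AXIN2, treat activation as likely regardless of the ratio, and confirm with a TOP/FOP reporter. If the controls work and TGFβ brightens nuclei while raising neither the ratio nor AXIN2, write that β-catenin accumulates without detectable canonical activation.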